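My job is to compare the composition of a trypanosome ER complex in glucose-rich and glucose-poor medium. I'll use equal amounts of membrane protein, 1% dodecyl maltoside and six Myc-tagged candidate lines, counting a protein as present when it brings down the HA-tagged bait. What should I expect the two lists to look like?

Different growth could give unequal harvests, but matching membrane protein takes care of that.

What bothers me is that presence is defined by one kind of performance. Things that are present but perform poorly get counted as absent. Mammary progenitors that make tiny clones are missed when only visible organoids count, so a difference in clone size passes for one in frequency.

My visible organoid is the bait band in a Myc eluate. Genuine subunits can come down with a bait yet fail to retrieve it, perhaps because their tags are covered. Both lists may be short, and any difference in capture could look like remodelling. Other labs' results are inconsistent, so I need to check in both media.

I'll base the lists on reproducible native co-migration, backed by specific precipitation in either direction. Each medium gets an untagged control, since anti-HA can light up a band around 720 kDa. If a candidate has no native band, the detergent may have pulled it off the remaining assembly. I'll work down from 1% before retagging it or recording it as absent or merely associated.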